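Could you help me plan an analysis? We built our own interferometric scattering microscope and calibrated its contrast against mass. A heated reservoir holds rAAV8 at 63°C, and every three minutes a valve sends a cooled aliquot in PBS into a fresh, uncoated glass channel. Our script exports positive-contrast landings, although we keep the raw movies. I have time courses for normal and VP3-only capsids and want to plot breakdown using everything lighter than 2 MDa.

Reprocess the movies with both contrast signs before plotting breakdown. Your microscope watches the same glass contacts as a commercial mass photometer, and capsids that touch and leave appear to produce spurious light particles.

At every time point, including zero, divide capsid departures by arrivals plus departures, using mirrored mass windows. Plot this fraction alongside the counts in 0 to 2 MDa and −2 to 0 MDa. If all three move together, suspect contact background.

Expect normal capsids to become sticky, probably as their VP1/VP2 ends emerge. Their curve could then fall while damage accumulates, and the VP3-only curve could stay high simply because those capsids still detach. A buffer-only channel misses this background, time zero has different adhesion, and negative counts are no quantitative correction. The mechanism is inferred, so confirm the pattern on your instrument.

Save aliquots for sedimentation velocity at 230 and 260 nm, and report fragments only if slower species appear. Digest others with nuclease to identify genome-sized peaks. Should you also plot emptying, begin with verified empty-free vector or include an internal standard, since selective loss of full particles mimics ejection.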